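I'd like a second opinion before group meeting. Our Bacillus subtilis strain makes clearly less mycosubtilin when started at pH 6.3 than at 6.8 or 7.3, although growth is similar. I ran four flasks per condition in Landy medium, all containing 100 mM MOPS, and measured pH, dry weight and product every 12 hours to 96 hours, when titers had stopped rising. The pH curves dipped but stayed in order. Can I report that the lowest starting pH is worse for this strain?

Most people would first compare peak titers across starting pH values, and that is right here. Low pH can look falsely poor when the acidic flasks alone contain MES, which can itself suppress lipopeptide production. Your flasks all had the same MOPS concentration, so that explanation does not apply, and your sampling covered the production period.

Take each flask's peak titer, run a one-way analysis of variance, and give the pairwise differences with confidence intervals. Show the pH curves alongside, and report that starting at 6.3 yields less in this strain and medium.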